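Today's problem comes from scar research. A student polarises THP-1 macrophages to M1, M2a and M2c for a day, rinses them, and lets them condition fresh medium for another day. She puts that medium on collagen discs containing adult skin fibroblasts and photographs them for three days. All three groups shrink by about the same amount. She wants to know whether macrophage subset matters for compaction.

Most of us would first add replicates, but replicates cannot recover what she rinsed away. M1 cells release much of their TNF-α, IL-1β and IL-18 on day one, so day-two media can look alike. Nor can she simply use day-one medium, because its LPS and IFN-γ alter compaction themselves.

She should save both collections from at least three batches and assay those three cytokines, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. If the distinguishing factors fade, she rebuilds each subset's early secretions from recombinant proteins at their mean concentrations, leaving out the polarising agents.

Now comes the essential check. Her gels receive plain medium, early medium, agents alone, cocktail alone, or cocktail plus agents. She ages the agents without cells for 24 hours and matches serum throughout, preferably at 2.5%. If cocktail plus agents behaves like early medium at 24, 48 and 72 hours, she can compare the cocktails alone.

The evidence for this approach is narrow, so always check secretion timing yourselves, and draw conclusions only about the factors you included.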